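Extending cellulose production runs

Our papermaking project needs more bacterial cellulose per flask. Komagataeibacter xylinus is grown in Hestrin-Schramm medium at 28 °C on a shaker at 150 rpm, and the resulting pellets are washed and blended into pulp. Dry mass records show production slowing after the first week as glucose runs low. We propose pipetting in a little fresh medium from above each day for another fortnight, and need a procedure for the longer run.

1. Feed the shaken flasks as proposed, because their cellulose grows as suspended pellets. Daily additions cause trouble in static culture, where they can drown a floating mat and leave successive unbonded sheets. That calls for anchoring the first mat in mesh with openings near 1 mm. These flasks have no surface mat to hold in place.

2. Keep the shaker running and fit no mesh, so the pellets circulate and stay aerated.

3. Wash, dry and weigh a sample as usual, since recovered mass tells you whether the extra fortnight pays.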